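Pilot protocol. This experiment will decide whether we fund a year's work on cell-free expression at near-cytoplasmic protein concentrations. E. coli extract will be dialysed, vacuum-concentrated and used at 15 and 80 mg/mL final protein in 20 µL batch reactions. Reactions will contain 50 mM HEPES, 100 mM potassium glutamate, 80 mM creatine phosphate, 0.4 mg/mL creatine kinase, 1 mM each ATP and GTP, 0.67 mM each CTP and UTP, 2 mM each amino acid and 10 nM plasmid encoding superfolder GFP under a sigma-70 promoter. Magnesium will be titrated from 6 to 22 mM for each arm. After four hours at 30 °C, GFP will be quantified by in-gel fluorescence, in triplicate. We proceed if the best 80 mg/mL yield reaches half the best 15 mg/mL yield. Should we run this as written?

The decision depends on whether a low yield at 80 mg/mL would really mean that concentrated extract expresses poorly. Magnesium binding by the extra ribosomes and RNA could mislead, but each arm has its own titration. Optical interference from dense extract is largely removed by in-gel measurement, and superfolder GFP should fold and mature adequately in small reactions over four hours. Vacuum concentration could damage the extract or concentrate residual salts, but both arms use the same material, and damage would affect both, while suitable dialysis keeps salt carryover low.

The energy supply is harder to dismiss. Both arms receive 80 mM creatine phosphate, yet one contains over five times as much extract. Crude extract consumes nucleoside triphosphates through ATPases and phosphatases whether or not it is making GFP, and dialysis retains those enzymes. If this background consumption scales with protein, a supply lasting two hours in the dilute arm, as an illustration, would last only about 23 minutes in the concentrated one. Phosphate would also accumulate sooner and sequester magnesium, which an initial titration can only partly offset. Extra ribosomes need not compensate, since the same 10 nM template may limit output in both arms.

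A single four-hour yield cannot distinguish poor expression at high concentration from good expression that ends early. A pass would be informative, but a failure could cancel a year's work because of the batch format. Simply adding more creatine phosphate would raise both ionic strength and the eventual phosphate load.

The pilot should therefore not run as written. Early exhaustion is a risk rather than a certainty, but there is good reason for confidence that this design cannot exclude it. Run both arms in microdialysis against a large reservoir of the same substrates and salts, keeping the magnesium titration, and apply the one-half criterion to those yields. Check final reaction volumes, because osmotic water uptake could dilute the 80 mg/mL arm.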